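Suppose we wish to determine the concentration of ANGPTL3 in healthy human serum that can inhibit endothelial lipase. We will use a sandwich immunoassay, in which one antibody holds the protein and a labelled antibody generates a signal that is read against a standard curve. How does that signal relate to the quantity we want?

Let M and T be the masses of monomer and trimer per volume. Ignoring fragments and complexes, antibodies against different epitopes report roughly M + T. For culture medium this approximates T, but in healthy serum M is the larger term, and it is probably inactive.

Now use the same monoclonal twice. Capture leaves a monomer no free epitopes and a trimer up to two, so a trimer-calibrated reading approximates T. For a new clone, confirm this in size-fractionated serum with separate trimer and monomer spikes. Report T alongside separately measured ANGPTL3/8, which also inhibits.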